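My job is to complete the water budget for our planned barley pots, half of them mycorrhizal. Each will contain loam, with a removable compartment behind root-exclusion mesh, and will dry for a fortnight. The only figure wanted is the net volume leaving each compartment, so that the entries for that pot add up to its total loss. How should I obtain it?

Water will be crossing an artificial partition, and a partition that hinders one treatment more than another can distort a comparison. Loam may lose contact with mesh as it dries, probably through shrinkage, while hyphae apparently keep water moving. That would mislead me if I used the difference to estimate a fungal benefit in undivided soil.

But this budget describes these pots, mesh included. If water gets stranded in a control compartment, it really has stayed there, and the budget should say so. The reason for its staying can't change the entry.

I'll weigh each compartment when watering stops and again at harvest, with its outside brushed clean, and take one gram lost as one millilitre. Those volumes can go straight into each pot's budget.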